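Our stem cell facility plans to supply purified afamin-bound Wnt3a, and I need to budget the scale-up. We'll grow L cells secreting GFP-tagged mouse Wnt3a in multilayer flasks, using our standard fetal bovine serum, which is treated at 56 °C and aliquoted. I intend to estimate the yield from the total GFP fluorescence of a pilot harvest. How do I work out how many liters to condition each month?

Run the pilot and production with unheated serum, or titrate purified human afamin into the cultures. Serum preheated at 56 °C yields less of your product, leaving mostly high-molecular-weight assemblies. Those still signal, so neither activity nor total fluorescence tells you how much complex you have. Even with unheated serum, expect about half the signal in assemblies and only a third in the complex. Measure the pilot's 7.0 S fraction by fluorescence-detected analytical ultracentrifugation. Then calculate liters as monthly demand ÷ (total Wnt3a per liter × that fraction × purification recovery).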